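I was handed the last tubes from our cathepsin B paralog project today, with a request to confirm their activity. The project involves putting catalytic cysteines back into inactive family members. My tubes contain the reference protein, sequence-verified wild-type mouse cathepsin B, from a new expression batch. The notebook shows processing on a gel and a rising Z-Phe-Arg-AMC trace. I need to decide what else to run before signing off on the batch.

Ordinary cathepsin B is almost completely inhibited by E-64, which makes surviving activity informative. I would distrust that criterion for our repaired paralogs, because their other substitutions might allow cleavage despite poor inhibitor binding. My tubes contain the wild-type enzyme, so that concern does not apply. I will activate as usual, preincubate for fifteen minutes with 10 µM E-64 or vehicle, and divide the inhibited initial slope by the vehicle slope after subtracting blanks. I will require a ratio near zero. Otherwise, I will check the inhibitor stock and investigate contamination.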